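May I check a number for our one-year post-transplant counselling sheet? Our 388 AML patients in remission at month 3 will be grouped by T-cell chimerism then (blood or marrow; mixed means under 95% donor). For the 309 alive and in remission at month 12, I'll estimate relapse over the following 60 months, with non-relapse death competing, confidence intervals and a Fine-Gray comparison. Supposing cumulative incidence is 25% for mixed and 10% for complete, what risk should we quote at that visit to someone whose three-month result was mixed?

It helps to follow your patients from the sample to the final figure. At month 3, all 388 receive a label from their T-cell result. Some with mixed chimerism will later convert, spontaneously or after treatment, but they keep that label, as does the person you are counselling. Your estimate therefore averages over those later courses, and it applies provided your management remains broadly similar.

By month 12, 79 patients, about a fifth, have left the group. If early relapse or death removed mixed patients disproportionately, those remaining would be a more favourable selection, and the gap between groups could narrow. That would matter for estimating risk from month 3 or claiming a causal effect. However, anyone attending your one-year visit in remission has passed through the same filter, so even a very uneven loss does not bias the number they need.

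Each of the remaining 309 then relapses, dies in remission, or stays in remission until follow-up ends. Your cumulative incidence handles these correctly, without treating those who died as still able to relapse. The Fine-Gray model compares the groups, while the absolute risk comes from the curve itself at 60 months after the visit, which is 72 months after transplant.

Quote 25%, with its confidence interval. The sheet could say: "Among people whose three-month result was mixed and who were still in remission at one year, about one in four relapsed over the next five years, compared with about one in ten whose result was complete."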